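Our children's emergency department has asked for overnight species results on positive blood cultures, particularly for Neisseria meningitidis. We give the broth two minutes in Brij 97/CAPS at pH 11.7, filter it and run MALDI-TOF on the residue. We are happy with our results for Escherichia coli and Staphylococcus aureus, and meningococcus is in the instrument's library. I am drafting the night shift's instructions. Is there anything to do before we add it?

Test meningococcus itself first, because it often fails this preparation. The buffer reportedly lyses it, and filtration loses the remains. Even thick-walled Cutibacterium acnes can disappear, so neither wall type nor success with E. coli establishes tolerance. Reports conflict, which makes a local check essential. Under appropriate containment, including a biosafety cabinet, process seeded bottles containing blood beside an E. coli control, and confirm that colonies identify. If only the meningococcal broth preparations fail, rely on subculture while validating gentler chemistry. Stronger extraction cannot retrieve lost cells. Tell night staff that an unidentified result never excludes meningococcus.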